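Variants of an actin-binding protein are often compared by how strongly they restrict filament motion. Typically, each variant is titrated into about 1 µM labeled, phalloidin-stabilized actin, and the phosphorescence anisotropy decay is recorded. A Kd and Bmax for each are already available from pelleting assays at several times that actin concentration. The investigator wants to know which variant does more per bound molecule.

First remeasure every variant's binding at the actin concentration in the cuvette, matching label, phalloidin, buffer and temperature across the full titration. Enlarge the samples to keep pellets measurable. Only these data should supply v, the molecules bound per protomer.

The existing constants are apparent values. On dilute actin, one variant may bind only about half the predicted amount while its relative behaves as calculated, making the first look half as effective per molecule. Depletion correction is necessary but cannot repair this, and replicates share the bias. Evidence for the failure is limited and its mechanism unknown, so overlay predicted and measured curves for each variant instead of applying a correction factor.

Next, convert initial and final anisotropies to an angle, θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 describes bare actin. Report maximal restriction, θ0 − θsat, separately from n, the approximate number of protomers affected per molecule. Claim cooperativity only if the curve clearly beats a line, and check bundling by turbidity and interfilament FRET.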